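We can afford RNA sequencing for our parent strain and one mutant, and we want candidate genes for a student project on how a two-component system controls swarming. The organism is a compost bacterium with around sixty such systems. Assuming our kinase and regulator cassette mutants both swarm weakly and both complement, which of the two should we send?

Send neither yet. Each may keep an unpartnered protein, and rescue cannot separate its effects from lost function. For Burkholderia BprRS, single disruptions disturb swarming and many transcripts, while the double is nearly normal. Your project risks chasing similar side effects.

Build the double and swarm two independent isolates beside both singles and the parent. Keep the swarming project if the double is defective and both genes rescue it, and reframe it if the double is normal. Either way, sequence the double and the parent to get your candidates.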